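A neuroscientist estimating how strongly activity spreads between neurons would naturally assume that a method built for incomplete sampling works with any number of cells. With slow imaging of a fixed set of neurons, however, fewer cells give lower estimates. Better-sampled animals can seem to have stronger propagation.

Fluorescence used to count spikes has a related weakness. In mouse hippocampal slices, cells that have switched on the gene Fos brighten less per spike, for unknown reasons, so their firing is probably undercounted in living animals. In both cases, a second quantity helps set the reading.

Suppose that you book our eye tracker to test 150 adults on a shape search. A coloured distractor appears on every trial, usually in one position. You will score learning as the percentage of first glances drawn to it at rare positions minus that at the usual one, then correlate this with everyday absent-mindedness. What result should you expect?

Your score also has a second input, and whoever has more of such an input appears to have more of the ability. Here, in place of cell count or brightness per spike, it is how readily distractors capture the eyes. Someone who seldom looks at them has few glances to eliminate. If absent-minded people are captured more, expect them to look like better learners. This dependence is established for response times, so for gaze treat it as a suspicion to check.

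We ask users to add distractor-absent trials, because a suppression score can partly measure capture and these supply its baseline. Calculate capture as glances to a rare-position distractor minus glances to an ordinary nontarget there on absent trials. Use different rare-position trials for the two scores, plot one against the other, and report your correlation before and after controlling for capture. A few extreme participants can also make suppression look dependable, so plot odd-trial against even-trial scores, and repeat both reliability and correlations without bivariate outliers.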